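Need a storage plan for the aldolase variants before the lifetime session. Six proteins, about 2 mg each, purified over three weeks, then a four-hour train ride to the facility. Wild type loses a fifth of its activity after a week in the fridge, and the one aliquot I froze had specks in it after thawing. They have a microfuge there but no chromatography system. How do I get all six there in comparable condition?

I'd flash freeze each protein on the day you finish purifying it, so all six arrive having been frozen exactly once. The specks were probably aggregate, which faster freezing and a cryoprotectant usually prevent.

Finish each prep with gel filtration into the same buffer, such as 20 mM HEPES pH 7.5, 150 mM NaCl, 0.5 mM TCEP and 10% spectroscopic grade glycerol. Avoid sodium phosphate, which acidifies on freezing. Freeze 50 µL aliquots at 2 to 5 mg/mL in thin-walled tubes in liquid nitrogen, store at −80 °C, and travel with dry ice in a vented box, checking the train operator's rules first.

Rehearse now with wild type and, once available, your least stable variant. Thaw quickly, spin, and look for at least 90% recovery of soluble protein and specific activity. If that fails, try 20% glycerol or 10% sucrose. The fallback is a refrigerated suspension in about 3 M ammonium sulfate for all six, pelleted, redissolved and desalted there with microfuge spin columns.

At the facility, thaw each sample at the same interval before measuring, spin for ten minutes at top speed, and dilute to an absorbance below 0.1 at the excitation wavelength. Bring plenty of matching buffer, since glycerol can contribute fluorescence. Run a fresh wild type aliquot first and last to reveal any drift.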